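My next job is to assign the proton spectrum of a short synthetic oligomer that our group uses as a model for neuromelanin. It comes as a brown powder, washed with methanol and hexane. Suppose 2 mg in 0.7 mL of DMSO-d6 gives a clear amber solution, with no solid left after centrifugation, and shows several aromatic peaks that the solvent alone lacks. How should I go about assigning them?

I first need to know whether the liquid represents the powder. With neuromelanin from brain it may not, because most of the solid stays behind and a minor soluble component can dominate the first extract. In that case I would extract one pellet three times and see which peaks vanished before assigning anything.

Here the whole 2 mg is in solution. Nothing has been enriched by dissolving ahead of the rest, and there is no pellet to extract again. Ordinary purity checks are all this sample needs.

I will reference the spectrum to residual DMSO at 2.50 ppm, mark the water signal and discount the other peaks in the solvent blank. Next I will look for leftover methanol, hexane and starting material, and check purity by chromatography. I will integrate a spectrum recorded with enough relaxation delay, then compare the integrals and splittings with those expected for the oligomer. COSY will connect coupled protons, and HSQC will match protons to their carbons.

If those checks agree, I will assign the aromatic peaks from this one solution.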